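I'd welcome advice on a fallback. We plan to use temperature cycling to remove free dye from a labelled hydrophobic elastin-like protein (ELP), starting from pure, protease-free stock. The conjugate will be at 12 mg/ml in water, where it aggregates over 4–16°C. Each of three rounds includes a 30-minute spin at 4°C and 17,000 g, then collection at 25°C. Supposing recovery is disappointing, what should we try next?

Degradation is what most people would suspect, but your protease-free stock makes it an unlikely culprit.

I would look at the step where you keep the liquid and discard the solid, because it coincides with the onset of your product's aggregation. Just inside such a range, a solution can look perfectly clear and still contain particles. Most of the material stays up, but the longer you centrifuge, the more you remove, probably because slower particles have time to settle. Repeating the step compounds the loss.

In your scheme, each cold pellet could take about a third of the conjugate. If the concentration stayed similar, three rounds would leave under 30%, and you might decide that labelling had made the protein unusable. At 80% per round you would keep about half. Treat both as planning figures, since they derive from a single construct and yours carries a dye.

The first thing to change is the length of the cold spin. Keep the cold pellets, and compare aliquots spun for 2, 10 and 30 minutes, measuring ELP in both fractions by gel and allowing for volume. If this is the leak, the pellet's share should climb with time. Use 2 minutes if that removes the insoluble matter, and leave the warm collection as it is. Don't count on cooling to 2°C or on modest dilution, as neither seems to help. Above all, try the brief spin before urea: 4 M can shift the transition past 50°C, so your conjugate would stay in the warm supernatant with the free dye.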